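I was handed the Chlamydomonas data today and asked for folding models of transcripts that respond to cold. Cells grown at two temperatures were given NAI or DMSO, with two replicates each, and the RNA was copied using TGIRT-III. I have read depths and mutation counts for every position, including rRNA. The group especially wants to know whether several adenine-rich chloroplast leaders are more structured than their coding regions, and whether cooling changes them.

Ordinarily I would normalize all bases together and fold, but that could invent stems in these leaders. With NAI and TGIRT-III, adenine can have the smallest mutation increase, even though it is among the strongest responders elsewhere. I will provisionally expect it to be weakest and leave the other three unranked. The evidence is thin and gives me no correction factor to borrow.

First, I will keep positions with at least 1,000 reads in both treated and DMSO libraries, then subtract the control rate from the treated rate.

Second, before any scaling, I will plot cumulative distributions of treated and control rates for each base at each temperature. Dividing adenine's mean increase by that of the other bases gives me the gap, which should agree between replicates.

Third, I need to separate poor detection from real pairing. I will compare the bases at accessible, unpaired sites in the known rRNA structure. If adenines are weak even there, I should suspect the assay. I still won't know whether they are modified less or their adducts are converted into mutations less often.

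Fourth, I will ask whether paired and unpaired rRNA adenines remain distinguishable. If so, I can try normalizing each base separately. If not, I will omit adenine's folding constraints, since rescaling would only magnify noise. These are untested precautions, so a correction stays only if it improves agreement with the known structure.

Finally, I will draw conclusions from regions. I can compare leaders and coding sequences in 50-nucleotide windows. For cooling, I will take log2 ratios of cold to warm reactivity at matching positions where both are positive, and smooth over 10 nucleotides. Averaging won't remove composition bias, so I will repeat the comparisons between regions without adenines. If a leader looks structured only when its adenines count, I won't report it as structured.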